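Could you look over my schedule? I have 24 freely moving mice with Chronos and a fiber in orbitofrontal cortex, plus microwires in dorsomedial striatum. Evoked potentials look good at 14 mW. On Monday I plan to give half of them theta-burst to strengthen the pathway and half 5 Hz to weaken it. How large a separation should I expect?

Expect little or none. Although slice recipes succeed in some awake preparations, both of yours tend to leave this pathway near control levels. Five minutes at 60 Hz should depress it strongly.

The evidence is sparse and labs disagree, so make Monday a pilot. Compare your two protocols, sustained 60 Hz, and time-matched test pulses alone, recording 30 minutes before and after. Calculate each mouse's percentage change from baseline, subtract the control mean, and report confidence intervals across mice. Commit the remaining animals only to a protocol that measurably works.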